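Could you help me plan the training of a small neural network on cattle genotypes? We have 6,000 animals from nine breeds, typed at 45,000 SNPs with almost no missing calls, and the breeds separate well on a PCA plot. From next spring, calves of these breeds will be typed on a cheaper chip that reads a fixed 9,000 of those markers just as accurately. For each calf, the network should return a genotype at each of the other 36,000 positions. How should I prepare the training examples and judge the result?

Hide the markers that the cheap chip lacks, and train the network to recover them. Ordinary masking suits this job.

Masking alone is a poor choice when a contrastive encoder learns a population map by matching two views of one animal. The exact genotypes left visible may let it recognize individuals without learning much ancestry, and random allele changes should then be the main augmentation. Your output, however, is a genotype at each untyped position. There are no views to match, and the exact neighboring genotypes are the evidence the network ought to use. Heavy flipping would damage that evidence.

1. Confirm that both chips use the same genome build and allele coding, and sort markers by position.
2. Divide the animals into training, validation and test sets, with every breed in each. Reserve the youngest for testing, since they best resemble future calves.
3. Make each input by setting the 36,000 absent markers to missing. Leave the rest as called, apart from occasional extra blanks at the chip's expected failure rate.
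4. One-hot encode four states: 0, 1, 2 and missing.
5. Train on overlapping chromosome windows, predicting three genotype probabilities per marker. Minimize cross-entropy at hidden positions whose true calls are known, and stop when validation loss no longer improves.
6. Mask the test animals in the same way. Calculate each predicted dosage as P(1) + 2P(2), and report its squared correlation with the true genotype by breed and allele frequency. Raw agreement flatters rare variants.
7. Run an established imputation program, such as Beagle, on the same split, and keep whichever performs better.

When the calves arrive, report the most probable genotype together with its probability, and flag uncertain calls. Type a few calves on the full chip each year to confirm that accuracy holds.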